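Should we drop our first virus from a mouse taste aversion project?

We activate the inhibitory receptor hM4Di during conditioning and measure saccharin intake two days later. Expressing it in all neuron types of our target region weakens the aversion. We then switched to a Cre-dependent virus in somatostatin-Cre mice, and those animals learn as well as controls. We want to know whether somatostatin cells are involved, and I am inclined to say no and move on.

Keep the broad manipulation. Neighboring populations may compensate when only somatostatin cells are inhibited, or your selective virus may inhibit too weakly, so normal learning cannot exclude them. Give somatostatin-Cre mice a Cre-off version of the broad virus, which spares just those cells. Verify the sparing histologically, and compare with Cre-negative littermates given the same virus and ligand, including vehicle controls. If aversion recovers in the spared mice, somatostatin cells contribute as part of a larger circuit. This reasoning comes from worms, so treat compensation in your region as a hypothesis.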